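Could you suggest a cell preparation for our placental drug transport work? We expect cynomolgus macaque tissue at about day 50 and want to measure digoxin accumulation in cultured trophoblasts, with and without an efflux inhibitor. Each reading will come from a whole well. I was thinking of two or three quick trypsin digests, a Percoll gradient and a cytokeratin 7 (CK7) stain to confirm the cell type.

Use your first placenta to find out whether later digests serve you better. In rhesus villi at 52–55 days, rounds 4–8 give cultures that are over 90% CK7-positive and vimentin-negative after Percoll and plating. Rounds 1–3 manage around 40%, and offer no reduction in stroma. Much of that early material carries both markers, which your single stain would miss. Cynomolgus is a close relative, but needs its own check.

Work at 37 °C, saving the supernatant each time. Give the minced villi 10 minutes in 0.1% trypsin and 10 in 0.2%, both without shaking, then six shaken half-hours in 0.2%. Keep the first three harvests apart from the last five. Add serum to 10%, filter, and recover each pool from a 30%/65% Percoll interface. Count live cells, seed equally on collagen, and stain for CK7, vimentin and nuclei the next day.

Should the late pool be too small or fall below roughly 90% CK7-only cells, assess the rounds one by one. If it meets both requirements, run the digoxin assays on rounds 4–8.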